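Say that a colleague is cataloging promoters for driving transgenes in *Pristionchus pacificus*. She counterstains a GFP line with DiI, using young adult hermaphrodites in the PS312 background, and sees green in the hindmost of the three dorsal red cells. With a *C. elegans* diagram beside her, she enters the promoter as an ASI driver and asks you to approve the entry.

The overlap locates the expression, but the diagram supplies the wrong name. That hindmost cell is AM2, whose axon alone among the amphid neurons misses the commissure and branches both dorsally and ventrally. This is good evidence for ADL. Despite its familiar appearance, the row most likely runs ADF, ASK, ADL, with the first two names still tentative. She should stain another batch with DiO to confirm that its lone dorsal cell occupies the same position, follow the GFP axon in unstained animals, and, if both agree, list the promoter under AM2 (ADL).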